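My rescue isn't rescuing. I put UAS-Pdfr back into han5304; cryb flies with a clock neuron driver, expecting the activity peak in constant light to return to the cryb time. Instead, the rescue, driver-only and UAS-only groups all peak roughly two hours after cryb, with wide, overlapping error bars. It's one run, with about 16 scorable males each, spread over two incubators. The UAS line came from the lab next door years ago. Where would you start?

I'd start by verifying the UAS stock, though one noisy run could easily hide a two-hour rescue.

1. Replot by incubator and measure light at the tubes. The han5304; cryb peak in LL can shift with brightness while cryb barely moves, so unequal lighting could widen your error bars even if cryb agrees between incubators. Repeat in one, with about 32 males per genotype and han5304; cryb alongside, scoring day two, before rhythms fade. If the gap to cryb stays small, try about 30 lux, since bright light may leave little delay to rescue.
2. PCR across the vector and Pdfr junction and sequence it, since old stocks get mixed up. Replace the line if it's wrong.
3. Check the crosses. Pdfr is X-linked, so sons need han5304 from their mothers, and cryb must remain homozygous.
4. Cross the driver to UAS-GFP and look for the LNds and fifth s-LNv.

If everything checks out and the repeat still fails, try Clk856-GAL4 or tim-GAL4 with an independent UAS-Pdfr insertion. Correction of han's early evening peak in LD, with normal cry, makes a handy positive control.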